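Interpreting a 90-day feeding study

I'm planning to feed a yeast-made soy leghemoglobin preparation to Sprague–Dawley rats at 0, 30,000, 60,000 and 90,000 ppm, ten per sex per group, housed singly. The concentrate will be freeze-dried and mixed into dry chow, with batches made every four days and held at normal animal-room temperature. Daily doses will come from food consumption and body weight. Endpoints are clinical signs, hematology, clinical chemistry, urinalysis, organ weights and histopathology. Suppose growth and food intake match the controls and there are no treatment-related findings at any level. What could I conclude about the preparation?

If this study gave false reassurance despite normal controls, the likeliest place to look would be the feed. Consumption records tell you how much chow disappeared, but they cannot tell you whether the leghemoglobin in it was intact.

For degradation to overturn the result, much of the material would have to be lost within four days. A freeze-dried protein in dry chow has little water available for proteolysis or microbial growth, so extensive loss over that interval is unlikely. Some heme oxidation or unfolding could occur, but the rats would still eat the protein, heme and accompanying yeast components, and cooking and digestion alter the protein far more. Even a 20% loss would leave the top group with the equivalent of 72,000 ppm. The usual assays of fresh and four-day-old feed would document concentration, homogeneity and stability, and I would expect them to support your doses.

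The other unseen step is spillage, which can be counted as intake. It would have to be substantial to erode exposure at 9% of the diet, and rats that were avoiding that much food would not grow like the controls. Single housing also gives you individual intake records, so I see little reason for concern there.

You could conclude that the preparation caused no detectable adverse effects over 90 days in either sex, and that the no-observed-adverse-effect level is 90,000 ppm, the highest concentration tested. As a rough estimate, that is 5 to 7 g of dried preparation per kilogram per day, usually somewhat higher in females. Report the actual values from your intake data, and convert them to leghemoglobin using its measured content in the powder. This supports the subchronic oral safety of the preparation as fed, including its yeast-derived components, and provides a basis for a margin over human intake. Allergenicity, reproductive effects and lifetime exposure are separate questions.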